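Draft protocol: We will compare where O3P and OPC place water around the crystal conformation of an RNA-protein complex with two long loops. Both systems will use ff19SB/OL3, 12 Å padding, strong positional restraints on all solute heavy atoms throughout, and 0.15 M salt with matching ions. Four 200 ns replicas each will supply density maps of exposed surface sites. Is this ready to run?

Comments: The runs might seem short, but water at exposed sites exchanges many times in 200 ns.

Changing the solvent around a loosely packed structure raises another question, since it may shift the forces holding that structure together. This is probably why O3P can unravel RNA-bound proteins from their loops and termini. Unraveling, however, requires atoms that are free to leave their positions. Yours are restrained throughout, so both maps will describe the same conformation, as intended. Proceed as drafted.

1. Minimize and equilibrate each system.
2. Run the four replicas in each water.
3. Calculate the densities on a common grid and compare the peaks.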